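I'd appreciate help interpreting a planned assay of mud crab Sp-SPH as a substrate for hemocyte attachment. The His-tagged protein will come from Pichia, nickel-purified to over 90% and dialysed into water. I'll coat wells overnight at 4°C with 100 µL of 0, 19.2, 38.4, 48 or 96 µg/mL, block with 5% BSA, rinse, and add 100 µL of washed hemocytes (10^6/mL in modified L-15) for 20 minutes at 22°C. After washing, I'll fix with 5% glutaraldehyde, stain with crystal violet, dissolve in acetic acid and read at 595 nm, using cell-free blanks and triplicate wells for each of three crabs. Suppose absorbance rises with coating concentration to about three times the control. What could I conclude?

Crab hemocytes are fragile, so I first wondered whether the coating could change survival rather than attachment. To produce a threefold difference that way, about two thirds of the control cells would have to be lost in 20 minutes and rescued by the coating. That is unlikely in a suitable medium at 22°C. The dialysis water and unbound protein are gone before the cells arrive, and a toxic coating would tend to lower the signal.

Glutaraldehyde also fixes the coating and BSA, which can then take up crystal violet. However, an adsorbed protein layer binds little dye compared with the cells retained from 100,000 added, and cell-free blanks at each coating concentration will remove that contribution.

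The remaining consideration is what comes with a Pichia product. Hemocytes recognise fungal carbohydrates, and your protein may carry yeast mannose chains or trace contaminants. These would have to provide most of the adhesive activity to overturn the interpretation. Nickel purification, dialysis and rinsing reduce free contaminants, and free polysaccharides generally coat plastic poorly. Attached glycans remain possible, but nothing here makes them a likelier explanation than the protein itself.

You could conclude that immobilised recombinant Sp-SPH supports concentration-dependent hemocyte attachment in vitro, giving about three times the signal on BSA-blocked plastic. A look at the wells before dissolving the stain will confirm that this reflects more attached cells. Identifying a receptor or a role in the crab would take further work, starting with antibody blocking and an unrelated His-tagged Pichia protein for comparison.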